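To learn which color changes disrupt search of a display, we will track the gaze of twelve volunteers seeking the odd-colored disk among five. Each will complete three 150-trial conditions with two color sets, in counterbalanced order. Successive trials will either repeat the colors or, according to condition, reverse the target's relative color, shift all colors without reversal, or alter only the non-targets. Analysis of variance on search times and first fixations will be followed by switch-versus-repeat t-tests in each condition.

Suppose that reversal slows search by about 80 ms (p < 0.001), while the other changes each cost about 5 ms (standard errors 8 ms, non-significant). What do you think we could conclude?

We could conclude that reversing the target's relative color substantially disrupts search, while changes that preserve the relation cost little or nothing. This supports the view that what carries over between trials is mainly a relation, such as being redder than the other disks.

One might worry that this rests on contrasting a significant result with non-significant ones. That would matter if the smaller effects were too imprecise to distinguish from the large one, but they are well constrained. With twelve volunteers, 5 ms with a standard error of 8 ms gives a 95% interval of roughly −13 to 23 ms, far short of 80 ms. The reversal's p-value implies a standard error below about 18 ms, so the 75 ms difference is around three standard errors or more. The condition-by-switch interaction in the planned analysis is the formal test to report.

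Each cost is measured against repeats within its own condition, and order is counterbalanced, so practice is an unlikely explanation. Small costs from the other changes remain possible, but reversal is clearly the dominant disruption.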